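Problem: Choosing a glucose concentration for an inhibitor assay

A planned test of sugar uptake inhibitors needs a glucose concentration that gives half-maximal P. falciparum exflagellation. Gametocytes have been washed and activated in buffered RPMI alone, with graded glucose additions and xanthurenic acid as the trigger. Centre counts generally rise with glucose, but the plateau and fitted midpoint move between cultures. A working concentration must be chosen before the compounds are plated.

Likely cause: The medium lacks serum. Without it, exflagellation fluctuates even at saturating glucose, apparently because an unidentified serum component is needed. Averaging these curves gives an unreliable working point, and poor activation could later pass for inhibition.

Remedy: Include 0.1% human serum, 10 µL per 10 mL, in all washes and activation media. It brings only about 5 µM glucose. Returning to 10% would bring about 500 µM and put every well on the plateau.

Give the cells three short, equally timed washes at 37°C. Activate at room temperature with 100 µM xanthurenic acid across 0 to 0.1 g/L glucose, and count centres after 20 minutes. Normalise to the same culture in glucose and 10% serum, then fit a four-parameter curve. Expect a midpoint of roughly 100 µM, but use your own estimate and keep serum unchanged when testing compounds.

Verification: The evidence for 0.1% is confined to one strain in Albumax-free medium. Across three cultures, ample glucose should match the control and zero glucose should yield no centres. Otherwise, titrate your serum pool before proceeding.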